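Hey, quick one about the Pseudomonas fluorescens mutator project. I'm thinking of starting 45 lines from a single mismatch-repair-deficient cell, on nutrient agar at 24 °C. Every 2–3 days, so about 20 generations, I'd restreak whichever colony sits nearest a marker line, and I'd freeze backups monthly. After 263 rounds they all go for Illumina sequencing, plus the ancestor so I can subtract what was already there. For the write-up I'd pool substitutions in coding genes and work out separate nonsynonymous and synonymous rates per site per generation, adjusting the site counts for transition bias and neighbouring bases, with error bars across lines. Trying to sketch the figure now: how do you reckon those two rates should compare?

The detail that matters is the single-cell bottleneck every 20 generations. Selection does get a chance while each colony grows, so you could wonder whether it will strip out amino acid changes. But repeated doubling from one cell gives an effective population size of only about ten, and picking by the marker line stops you favouring big colonies. A mutation needs a fitness cost of roughly 10% to be removed efficiently, while one costing 1% gets through nearly as often as a neutral one. You'll lose the lethal and badly crippling changes, but those are a small share of all nonsynonymous substitutions.

So I'd sketch two bars of about equal height, with a nonsynonymous to synonymous ratio near 1, perhaps a shade below. Raw nonsynonymous counts will be roughly twice as high because there are more opportunities for them. Your adjustment for transition bias and neighbouring bases takes care of that, and the matching rates will support reading your spectrum as essentially what mutation itself produces.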